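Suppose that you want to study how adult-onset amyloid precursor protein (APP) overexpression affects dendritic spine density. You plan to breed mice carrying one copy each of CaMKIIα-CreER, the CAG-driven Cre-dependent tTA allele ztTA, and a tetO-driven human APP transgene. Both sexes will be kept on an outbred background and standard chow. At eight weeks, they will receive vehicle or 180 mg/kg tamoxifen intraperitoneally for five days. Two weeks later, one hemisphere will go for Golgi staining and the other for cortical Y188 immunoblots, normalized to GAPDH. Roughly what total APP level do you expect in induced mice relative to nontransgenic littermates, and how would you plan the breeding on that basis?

Y188 recognizes a C-terminal region shared by mouse and human APP, so the blot reports endogenous plus transgenic protein, with nontransgenic littermates defining onefold. From memory, the familiar tetO-APP lines reach roughly tenfold or more. Those levels, however, come from CaMKIIα-tTA, a driver that supplies abundant transactivator directly to forebrain neurons.

In this cross, the CaMKIIα promoter only determines where recombination occurs. The amount of tTA then depends on a single CAG-driven ztTA allele. CAG is strong in many settings, but there is no assurance that one copy in adult cortical neurons matches the conventional driver, and tetO output depends on that supply. Recombination will also be incomplete, and the lysate will include endogenous APP from every uninduced cell.

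Other explanations for low expression are less concerning. Standard chow contains no doxycycline, five days of tamoxifen at this dose is already intensive, and APP turns over quickly enough that two weeks should allow substantial expression. More tamoxifen would not raise output in cells that have already recombined. Sex and outbred background may add scatter, but will not supply the missing transactivator.

A reasonable working expectation is therefore total APP of about one to two times the nontransgenic level. This is a judgment about a probably weak driver, and the genotype alone cannot fix the number. Being wrong would be costly: if the three alleles are unlinked and each comes from one heterozygous parent, only one pup in eight carries all three, so 40 experimental mice require about 320 pups.

The main risk is breeding that colony for overexpression too slight to test the hypothesis. Breed only a pilot first, about 64 pups to obtain eight triple carriers, and compare tamoxifen, vehicle and nontransgenic cortex on a Y188 blot within its linear range. Expand only if the measured increase is sufficient for the spine study, and otherwise change the driver.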